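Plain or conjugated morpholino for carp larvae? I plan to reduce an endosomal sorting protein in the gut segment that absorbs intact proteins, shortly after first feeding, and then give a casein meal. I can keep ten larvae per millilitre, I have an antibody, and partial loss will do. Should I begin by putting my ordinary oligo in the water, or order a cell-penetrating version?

Best answer: You are aiming at cells that already import large molecules by the vesicle-load. A delivery aid may be unnecessary in such cells, since even slight leakage from so many vesicles can supply an active dose.

That holds for the pinocytic mid-intestine of 6 dpf zebrafish, where soaking in ordinary morpholino gives useful partial knockdown. Carp have a comparable segment, so a conjugate might add cost and possible toxicity for little gain. I wouldn't assume that the efficacy transfers without a pilot.

Try the plain oligo first, in a concentration series that includes 20 µM, or 20 nmol per millilitre. Begin 24 hours before the meal and leave it in, alongside a matched control. At about 48 hours, stain for your protein in the absorptive segment, because whole-larva extracts would dilute any change. Order the conjugate only if that local decrease is too small.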